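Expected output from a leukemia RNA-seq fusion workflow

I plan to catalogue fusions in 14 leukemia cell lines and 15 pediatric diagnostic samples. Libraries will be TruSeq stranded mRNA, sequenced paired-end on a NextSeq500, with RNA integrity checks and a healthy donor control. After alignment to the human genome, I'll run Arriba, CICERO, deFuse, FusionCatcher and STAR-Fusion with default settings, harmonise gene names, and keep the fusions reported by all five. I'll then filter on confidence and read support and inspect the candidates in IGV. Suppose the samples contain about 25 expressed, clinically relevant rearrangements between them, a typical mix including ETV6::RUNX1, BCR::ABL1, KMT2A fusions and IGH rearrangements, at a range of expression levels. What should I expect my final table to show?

The step that most shapes your table is the requirement that all five callers agree. The intersection can be no more sensitive than the weakest caller, and later filtering or IGV inspection cannot restore a discarded call.

That would cost little if the programs all missed the same rare events, but they differ in alignment, annotation and filtering. Even at 90% sensitivity each, five independent callers would retain only about 59%. Their misses overlap, so this is only an illustration, but your samples contain just the events on which they disagree. Weakly expressed fusions, including some KMT2A fusions, provide few junction reads. IGH rearrangements often involve repetitive sequence or enhancer hijacking without a conventional chimeric transcript, and default settings handle them unevenly. Good RNA and harmonised names will not fix this.

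Instead, keep fusions reported by at least two callers, and review any single-caller hit involving a known leukemia gene. Check CRLF2 and DUX4 expression, and confirm important candidates by RT-PCR, FISH or DNA sequencing.

As planned, expect a clean but substantially incomplete table, containing perhaps 12–18 of the 25 rearrangements as a rough estimate. Well-expressed BCR::ABL1, ETV6::RUNX1 and KMT2A fusions should mostly survive, while many IGH and low-expression events will be absent, making some positive samples look negative.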